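**Tracking poses of animals in close contact**

When look-alike animals crowd together, multi-animal DeepLabCut, the obvious choice, drops keypoints. For a fixed group of mice, drawing corrected identity markers onto the video and training a single-animal project recovers more correct keypoints, including on held-out clips. In videos that also supply training frames, expect about nine in ten correct, even in some scenes where uncorrected multi-animal tracking gets under half. Gains are usually smaller. Misplaced points sometimes increase, and identity errors don't always fall.

Single-animal DeepLabCut outputs every named point, so none go missing. That is one possible explanation for the extra correct points; others are its different network and the hand-corrected markers.

Don't count on more labeling to close the gap. Extra rounds bring multi-animal mode little, though that rests on limited evidence from a version that cannot add missing points during refinement.

**Check first**

Hand-label held-out contact scenes and score your tracker by correct points divided by all true points. Dividing by predicted points ignores omissions and narrows or hides the gap. Count misplaced points and wrong identities separately.

**Procedure**

1. Run a multi-animal tracker and correct identity swaps. Six points per mouse works; using only two risks failed track stitching in DeepLabCut.
2. Draw two of those points per animal onto the video in individual colors.
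3. Create a single-animal project with EfficientNet_b0. Define one body part per animal and landmark, such as `red_nose` and `blue_nose`.
4. Label by marker, estimating parts hidden by other animals. Train and predict on marked videos. Add frames until held-out accuracy levels off; about 200 per round works.

Colored tail tags are a workable alternative, but sometimes detach. With tags, the advantage is established only on training frames, so check unseen video.

**Limits**

This holds for small groups of black mice in DeepLabCut 2.2.3 and, on training videos, for schooling fish and dancers. Newer versions and transfer to new animals or sessions need checking. Without crowding, expect only fewer missing points than multi-animal DeepLabCut gives. The method doesn't always beat multi-animal SLEAP, and SLEAP's single-animal mode doesn't reliably help.

Absent animals still receive predictions, which you must delete. If animals often leave view, or wrong points cost more than missing ones, try multi-animal mode first.

Keep your tracker if it scores well enough during contact. If missing points dominate, try the marked single-animal workflow, and switch if it gets more held-out points right with tolerable misplacements.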